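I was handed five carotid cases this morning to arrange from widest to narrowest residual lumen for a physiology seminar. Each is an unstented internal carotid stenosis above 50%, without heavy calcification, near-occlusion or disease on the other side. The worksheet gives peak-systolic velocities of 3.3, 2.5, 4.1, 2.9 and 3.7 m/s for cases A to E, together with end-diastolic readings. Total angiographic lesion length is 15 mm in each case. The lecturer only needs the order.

My instinct is to sort by jet speed, so I should ask whether anything besides the opening could be separating these readings.

Length can do that. Once a stenosis extends past about 7 mm, a longer one tends to run faster than a shorter one of equal area, even though resistance would lead me to expect slowing. Velocity follows length divided by area, and in a mixed collection a long lesion can pass for the tightest.

These five are all 15 mm, however. With the numerator fixed, the ratio rises only when area falls. Allowing for length would treat every case identically and return the same sequence, so I will use the ordinary ranking.

First, I will open the tracings and make sure that the angle correction is sensible and the sample volume sits in the jet. A poorly placed cursor could swap neighbouring cases.

Second, I will confirm that the worksheet holds the highest peak-systolic value from each examination, ignoring any unusually strong beat after an ectopic one.

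Third, I will sort from slowest to fastest. If the entries hold up, the order from widest to narrowest is B, D, A, E, C.

Fourth, I will see whether the end-diastolic readings broadly agree, and reread any case that is badly out of place.

Finally, I will label the slide as an estimated order. Velocity varies considerably between people with similar openings, so I trust the contrast between B and C more than that between adjacent cases. Labs also disagree about how lesion geometry affects velocity, and anyone reusing these cases should check the order against intravascular ultrasound or densitometric areas where those exist. For the seminar, the velocity ranking is what I will send.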